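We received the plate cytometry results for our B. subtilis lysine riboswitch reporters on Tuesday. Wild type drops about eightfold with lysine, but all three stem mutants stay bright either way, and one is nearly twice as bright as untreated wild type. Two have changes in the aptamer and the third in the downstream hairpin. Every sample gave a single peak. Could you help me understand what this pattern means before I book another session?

All three mutants appear to be stuck on, probably for two different reasons. Normally, lysine binding stabilises the aptamer, which prevents the antiterminator from forming and lets the downstream terminator stop transcription. The aptamer mutants probably either cannot bind lysine or cannot pass that signal on, while the hairpin mutant probably binds normally but cannot terminate.

The extra brightness makes sense because cells make their own lysine, so untreated wild type is already partly repressed. Some transcripts also terminate without lysine, so I would expect the hairpin mutant to be your brightest. If it is an aptamer mutant, the change may favour the antiterminator or stabilise the mRNA. The single peaks argue against mixed cultures, and the eightfold drop shows that the assay works.

I would hold off booking until you have done the following:

1. Sequence the promoter and leader in each strain, if you haven't already, to exclude unintended changes.
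2. Map the mutations onto the structure. Changes near the binding pocket suggest lost binding, whereas changes in P1 can also alter competition with the antiterminator.
3. Make a compensatory mutant for each stem. This is the most informative test, since restored repression shows that the pairing is what matters. Check the predicted folds first, because bases shared with the antiterminator can spoil a rescue.
4. Build a reporter with the terminator deleted to estimate maximum output. If your brightest mutant matches it, loss of termination is enough to explain the brightness.

Then run everything alongside wild type and a nonfluorescent strain, using three independent colonies each in minimal medium at matched density. Include zero lysine, your usual dose and a tenfold higher one, since repression only at the top dose suggests weakened binding. Keep Tuesday's instrument settings and compare background-subtracted medians.

If an aptamer mutant is not rescued, in-line probing with and without lysine will separate failure to bind from failure to switch. If the hairpin mutant is not rescued, compare the compensated and wild-type terminators in reporters lacking the aptamer and the antiterminator's upstream strand, since changing several pairs can leave a terminator leaky even when fully paired.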